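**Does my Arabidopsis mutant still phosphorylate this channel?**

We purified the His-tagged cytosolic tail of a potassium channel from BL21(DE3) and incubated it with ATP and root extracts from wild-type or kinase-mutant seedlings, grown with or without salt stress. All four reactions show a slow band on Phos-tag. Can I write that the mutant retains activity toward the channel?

You first need to know whether that band was there before you added extract. Even a channel tail with no kinase domain can be phosphorylated by E. coli. The evidence is narrow, so check your batch with and without phosphatase on Phos-tag and ordinary gels.

If a phosphatase-sensitive slow band appears only on Phos-tag, incubate the batch with untagged alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. Pilot the dose and time, starting around six hours at 37 °C. Skip this treatment if your kinase requires priming. Remove the enzyme by Ni-NTA repurification, dialyze into kinase buffer lacking phosphate and EDTA, and look for residual shift.

Now repeat all four reactions with that batch, including time-zero samples and a no-extract control. Score each as the final slow/(slow + fast) minus its time-zero value, and compare salt with control within each genotype on one gel. You can claim retained activity only if the mutant gives a reproducible increase that phosphatase reverses.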